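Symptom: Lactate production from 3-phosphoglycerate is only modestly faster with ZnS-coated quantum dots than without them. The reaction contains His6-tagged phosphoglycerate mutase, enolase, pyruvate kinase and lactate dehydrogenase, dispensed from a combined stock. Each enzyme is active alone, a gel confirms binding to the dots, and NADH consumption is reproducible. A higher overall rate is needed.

Possible cause: Multimeric enzymes cross-link dots on contact, so a combined stock probably locks in haphazard neighbors.

Remedy: Rebuild from separate stocks. To buffered dots, add mutase, enolase, kinase and finally dehydrogenase at 10-minute intervals. Keep to this reaction sequence, because reversing it tends to be slower even than premixing. For a further increase, deliver the dots in quarters, one before each enzyme.

Verification: Success varies between labs. Assay both rebuilds alongside the combined-stock preparation in triplicate, with the same enzyme totals and final incubation, and retain the quickest.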